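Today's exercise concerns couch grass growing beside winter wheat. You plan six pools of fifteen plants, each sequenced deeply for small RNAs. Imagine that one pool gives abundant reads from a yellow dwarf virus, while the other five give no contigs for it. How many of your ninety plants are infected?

You cannot tell yet. A grass pool can lack contigs even when most of its plants are RT-PCR positive, and your one rich library says nothing about sensitivity in the other five. If, as seems likeliest, some infected plants yield hardly any viral small RNA, even an undiluted sample could look empty. So keep an extract from each plant. Run RT-PCR on all six pools, and sequence the bands to confirm them. Wherever a pool is positive, test its fifteen plants separately, and take your count from those tests.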